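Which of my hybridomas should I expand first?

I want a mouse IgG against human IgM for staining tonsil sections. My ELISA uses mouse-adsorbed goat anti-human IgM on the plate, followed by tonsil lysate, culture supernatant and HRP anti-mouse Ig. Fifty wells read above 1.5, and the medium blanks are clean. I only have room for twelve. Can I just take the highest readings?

Rescreen with protein G-HRP alongside your current detector before choosing. Use F(ab')2 capture antibody on those plates, as protein G binds whole goat IgG.

Even mouse-adsorbed anti-human IgM can grab mouse IgM, so your brightest wells may simply contain IgM secretors. Protein G ignores IgM. Expand wells that are positive both ways and go blank without lysate, and isotype the rest before discarding them, since weak IgGs can be missed. This problem is thinly documented and depends on the antiserum, so try irrelevant mouse IgM in your original ELISA, omitting lysate.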